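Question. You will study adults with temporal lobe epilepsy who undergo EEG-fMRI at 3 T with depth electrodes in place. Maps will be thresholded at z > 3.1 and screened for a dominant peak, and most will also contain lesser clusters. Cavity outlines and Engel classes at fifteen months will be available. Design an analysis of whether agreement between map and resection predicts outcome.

Model answer. Agreement comes in degrees, so the design must decide which cases to count together. Whenever components that behave differently feed one number, a marked effect in one is diluted or offset. An antibody that recognises both the singly and doubly phosphorylated forms of a protein shows this: a drug can turn one into the other while the blot barely changes.

A "peak spared" category is equally undiscriminating. It accepts maps with no cluster removed, which suggest failure, and maps with a lesser cluster removed, after which outcome is often good. Electrode artefact may explain this by weakening the activation that matters. Merging them can pull negative predictive value down to roughly 0.6.

I would therefore use four categories: peak inside the cavity; peak outside but within 2 cm, with its cluster overlapping; strongest cluster spared but another resected; and no significant cluster resected. I would compare only the first and last, using Fisher's exact test on Engel I–II versus III–IV, and report the middle two as indeterminate. Since the evidence is limited and inconsistent across labs, I would check whether pooling changes the answer in this cohort, and whether the categories survive other thresholds.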